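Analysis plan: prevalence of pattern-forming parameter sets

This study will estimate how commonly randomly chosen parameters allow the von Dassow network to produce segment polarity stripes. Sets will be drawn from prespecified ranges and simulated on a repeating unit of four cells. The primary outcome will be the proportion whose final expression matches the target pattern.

Initial conditions will be computed individually for each set. Seeding only wg and en would exclude the majority of sets capable of patterning, whereas the procedure below yields approximately six times as many successes in this model. It also reflects the expression of ci and ptc ahead of en in embryos.

We will first solve the steady-state equations for ci, CI, CN, ptc and PTC under EN = HH = 0. All cells outside the en stripe, including wg cells, will receive that solution, while en cells will receive zeros for these species. One cell per repeat will have wg = 1, and its posterior neighbor will have en = EN = 1. Intracellular and extracellular WG will take their transport and decay steady-state values for this arrangement. All other variables will begin at zero.

Whether fixed nonzero levels in the same cells would serve equally well remains unsettled, so we will use the per-set solution, whose benefit is established. A set will be recorded as a failure only after simulation from this state.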